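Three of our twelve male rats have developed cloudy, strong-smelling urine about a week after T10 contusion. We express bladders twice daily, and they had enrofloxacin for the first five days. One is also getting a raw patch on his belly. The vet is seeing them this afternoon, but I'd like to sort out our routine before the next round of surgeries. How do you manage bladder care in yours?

The first thing I'd change is to express three times daily for the first week or two. This looks like urinary infection from retained urine, emerging as antibiotic cover ended, and males are harder to empty fully. The raw patch is probably urine scald, though pressure sores and self-chewing can look similar.

Ask the vet today for culture and sensitivity before restarting antibiotics, since the organism may be resistant to enrofloxacin, and have the other nine checked.

For the next round, I'd use this routine:

1. Express about every eight hours, starting on the evening of surgery. Use steady, gentle pressure towards the tail, pause, then repeat until the bladder feels small and soft. Never force it, as it can rupture.
2. Reduce the frequency rat by rat. Reflex voiding usually returns in one to two weeks. Stop only after the bladder has been small at every check for two or three days, and keep palpating daily.
3. Give warm subcutaneous saline, typically 5 mL once or twice daily for three to five days, with wet food and water within easy reach.
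4. Agree prophylaxis with the vet using the culture result. Enrofloxacin at 5 to 10 mg/kg daily for about seven days is common, but won't compensate for incomplete emptying.
5. Rinse and dry wet fur after expression, apply a thin layer of petroleum jelly, and keep bedding soft and dry. Check the penis for plugs and swelling.
6. Log weight, bladder size and urine appearance. Blood is common in the first few days, but new blood or cloudiness later needs investigating.

A hard bladder that won't empty, lethargy or rapid weight loss needs the vet immediately.

Have a second person palpate after each handler for the first few days, which quickly reveals incomplete emptying. If infections persist despite that, ask about stones, and consider females for future studies if the design allows.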